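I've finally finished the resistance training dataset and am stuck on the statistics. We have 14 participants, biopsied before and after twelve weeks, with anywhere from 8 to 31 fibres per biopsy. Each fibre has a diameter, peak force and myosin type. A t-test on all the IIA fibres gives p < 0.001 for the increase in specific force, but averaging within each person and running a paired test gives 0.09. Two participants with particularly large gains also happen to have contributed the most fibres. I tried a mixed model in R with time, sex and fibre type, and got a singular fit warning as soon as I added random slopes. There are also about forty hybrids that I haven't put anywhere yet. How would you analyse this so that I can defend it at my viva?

I'd use a mixed model and expect an answer nearer your paired test. The pooled t-test is indefensible because it treats fibres as independent and overweights your two big responders. Your replication is 14 people.

With lmerTest, fit sf ~ time * type + sex + (1 | id) + (1 | id:time), where sf is specific force. The last term gives each biopsy its own intercept, allowing training responses to differ between people. Keep it, because a participant intercept alone can recreate the false precision. Use emmeans with Kenward-Roger degrees of freedom to get the change and 95% confidence interval for each type, with Holm adjustment unless IIA was your prespecified outcome.

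The singular fit usually means a variance was estimated at zero or a correlation at ±1, which is common with 14 participants. VarCorr will show which. If responses vary by fibre type within people, add intercepts for id:type and id:time:type. If singularity persists, fit IIA alone or fall back on the paired test of participant means, which is entirely defensible. Log-transform if the residuals fan out.

Give hybrids their own categories, keeping I/IIA separate from IIA/IIX. Forty across 28 biopsies is too sparse for useful testing, so report their counts and values descriptively, then check whether pooling IIA/IIX with IIA changes the conclusion. Training shifts fibres from IIX towards IIA, so your IIA population may differ between visits.

Refit leaving out each participant in turn, and then both big responders, but retain everyone in the main result. Analyse diameter and peak force the same way to show what drives the ratio. For the viva, bring a plot of each person's before and after means joined by a line, with the fibres faintly behind.

Write this plan down before running it, and disclose the earlier tests. If the interval includes zero, say that the estimate favours an increase but the data remain compatible with no change.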